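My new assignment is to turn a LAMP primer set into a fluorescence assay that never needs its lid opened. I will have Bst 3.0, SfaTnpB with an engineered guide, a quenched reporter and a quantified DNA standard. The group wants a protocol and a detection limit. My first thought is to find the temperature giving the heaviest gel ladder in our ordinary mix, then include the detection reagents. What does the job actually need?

It needs cleaved reporter, so the ladder is the wrong thing for me to maximise. A full-strength mix makes plenty of DNA at 54–65 °C and stays dark, whereas cooler tubes can shine without visible bands. If, as seems likely, a little amplicon is enough to trigger detection, those blank lanes make sense.

Nor can I lean on SfaTnpB tolerating about 55 °C by itself. In my tube it will sit with primers and polymerase, which jointly inhibit it. If heat weakens it further, as I expect, that would explain much of the darkness at 60 °C and beyond, though it would leave 54 °C unaccounted for.

The pair performs best at 46–48 °C in a thinner mix. I should therefore drop the primers' share by about two-thirds, but not much more, or I will lose signal. Diluting my standard, with blanks alongside, should put the limit at a few copies per microlitre.

I will use 1.2 μl primer mix per 35 μl, incubate at 48 °C for 40 minutes and score by fluorescence.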